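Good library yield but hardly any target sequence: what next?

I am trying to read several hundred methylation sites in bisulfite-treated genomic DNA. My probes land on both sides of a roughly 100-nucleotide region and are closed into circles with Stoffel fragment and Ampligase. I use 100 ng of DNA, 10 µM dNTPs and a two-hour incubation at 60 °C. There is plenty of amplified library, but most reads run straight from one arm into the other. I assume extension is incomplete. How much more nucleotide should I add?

Try much less. Drop to 5–50 nM dNTPs, lower the temperature to 50 °C, and leave the fill for 16 hours.

That looks like starvation if you go by Km, but the reaction needs very little material. Genome copies × targets × gap length comes to about 2.5 fmol for 100 ng of human DNA and 500 targets. A 25 µL reaction at 5 nM supplies fifty times that. Meanwhile, proper circles compete with empty and chimeric products, and extra dNTP can shift the balance against them, for reasons not yet established.

This has not worked for everyone, and some protocols do well with more dNTP, so test it. Cross 5, 50 and 500 nM with 50 and 53 °C using your full pool. Ignore yield, which counts empties too. Sequence all six, score reads with under five bases between arms as empty, and flag mismatched arm pairs. Shortlist the conditions richest in inserts, then pick whichever covers the most targets.

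Even then, perhaps only half of an unbalanced pool will reach useful depth.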